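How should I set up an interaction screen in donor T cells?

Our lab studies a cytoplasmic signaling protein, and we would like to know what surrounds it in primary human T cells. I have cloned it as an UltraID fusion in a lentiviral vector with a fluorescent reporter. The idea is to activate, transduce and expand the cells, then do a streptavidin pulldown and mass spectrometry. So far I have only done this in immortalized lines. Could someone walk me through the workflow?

The biggest change is the biotin step: **begin with 500 µM for 16 hours at 37°C.** Your familiar 50 µM, 10-minute pulse can produce no visible labeling in expanded T cells even when the construct is fine. Their own carboxylases may compete for biotin, although that explanation is unproven.

1. Verify the fusion in a cell line using the short pulse. If it works there and is expressed in T cells, a blank T cell blot points to the labeling conditions.
2. Transduce about 20% of the cells to limit overexpression, and sort on the reporter.
3. Grow them in ordinary medium containing biotin. Starving them of it can provoke stress and inflammatory responses.
4. Make an aqueous biotin stock. Reaching 500 µM from 50 mM in DMSO means adding 1% solvent.
5. Pilot 50 and 500 µM, each for 2 and 16 hours. Include untransduced cells and an inert fusion of similar size, such as GFP–UltraID. Match their activation states and run everything with and without added biotin.
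6. Wash thoroughly before lysing, or leftover biotin will compete for the beads.
7. Take the lowest dose and shortest time giving a streptavidin signal clearly above the unsupplemented lane and a pattern different from the control fusion. Confirm unchanged viability, CD69 and cytokine output before scaling up.
8. In the screen, look for enrichment of known partners. Repeat it, as hit lists may agree only modestly.

Overnight labeling sums all encounters during that period and may increase background. To track activation, label separate cultures in consecutive windows of 2 to 3 hours, and measure total lysates to catch abundance changes. Switching to APEX for speed is risky, since its peroxide can kill primary T cells.

The evidence for these settings is limited, so don't skip the pilot. Titrate again for another ligase or primary cell type, and keep your short pulse in lines where it works.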